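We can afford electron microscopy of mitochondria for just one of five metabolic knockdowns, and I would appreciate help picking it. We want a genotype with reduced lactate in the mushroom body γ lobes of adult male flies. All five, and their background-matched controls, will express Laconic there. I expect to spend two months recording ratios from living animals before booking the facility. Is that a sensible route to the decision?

You can choose sooner with fixed brains, since Laconic still reports genotype differences in these mushroom bodies after brief cold fixation. Live recordings are needed for dynamics or resting levels, and your selection requires neither. Dissect in PBS, fix all groups identically in ice-cold 4% paraformaldehyde for 30 to 45 minutes, mount, and measure γ lobe YFP/CFP after unmixing background and autofluorescence. A higher ratio means less lactate. Book the facility for the knockdown with the clearest increase over its control, and describe it as having relatively less lactate in fixed tissue.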